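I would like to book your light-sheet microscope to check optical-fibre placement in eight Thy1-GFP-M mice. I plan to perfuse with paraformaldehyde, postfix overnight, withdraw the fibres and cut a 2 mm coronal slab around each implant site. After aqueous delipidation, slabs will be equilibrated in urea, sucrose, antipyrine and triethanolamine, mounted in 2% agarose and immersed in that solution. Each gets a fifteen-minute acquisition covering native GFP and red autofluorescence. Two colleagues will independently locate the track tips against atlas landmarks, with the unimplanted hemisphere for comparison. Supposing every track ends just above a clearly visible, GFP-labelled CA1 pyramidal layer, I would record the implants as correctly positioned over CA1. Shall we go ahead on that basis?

The question is whether a fibre track can be located relative to a cell layer, so their sizes matter first. A typical fibre is roughly 200 µm wide and the CA1 pyramidal layer roughly 50 µm thick, while light-sheet resolution is some 5 to 10 µm or better. Overnight fixation with the fibre in place should preserve the channel, and red autofluorescence should outline it even where GFP is sparse. A 2 mm slab leaves ample tissue around the tip.

Clearing may change tissue dimensions, but even 20% swelling would only turn a 100 µm gap into 120 µm. That would affect an exact distance without moving the tip to the other side of the layer. Loss of fluorescence is also unlikely, since aqueous delipidation and a mildly alkaline medium generally preserve GFP.

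The slowest step is solution exchange. With a rough diffusion coefficient of 100 µm² per second, solutes need hours to cross a millimetre of tissue or agarose, much longer than the acquisition. The slabs are equilibrated beforehand, however, and any remaining mismatch with the agarose would show as blur, distortion or drift. It would hardly create a clear track ending above a clear pyramidal layer in eight animals. Imaging time is sufficient too: 5 µm steps give about 400 planes, or roughly 80 seconds per tile for two channels at 100 milliseconds each.

Sparse labelling could make the boundaries of CA1 uncertain from GFP alone, but hippocampal shape, atlas landmarks and the opposite hemisphere provide independent guidance.

None of these risks is likely to overturn the observation described. Go ahead as planned, and if the tracks appear as supposed, the implants can be recorded as positioned over CA1 with high confidence.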